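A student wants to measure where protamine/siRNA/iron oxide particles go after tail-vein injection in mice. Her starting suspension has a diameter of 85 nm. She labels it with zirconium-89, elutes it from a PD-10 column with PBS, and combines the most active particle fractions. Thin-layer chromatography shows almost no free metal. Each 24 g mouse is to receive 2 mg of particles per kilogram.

Question 1. Why is the pool not ready to inject?

Desalting into PBS can itself aggregate electrostatic complexes into micron-sized clusters, which may lodge in the lungs. Radiochemical purity cannot reveal this.

Question 2. What should she do?

She should use a sterile 0.22 µm PVDF filter, expecting roughly 80% recovery. Because evidence is limited, she should first verify size, recovery and siRNA retention with nonradioactive metal.

Question 3. What volume should she inject?

She divides the required 48 µg by the concentration measured after filtering. At 0.4 mg/mL, that means 120 µL.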